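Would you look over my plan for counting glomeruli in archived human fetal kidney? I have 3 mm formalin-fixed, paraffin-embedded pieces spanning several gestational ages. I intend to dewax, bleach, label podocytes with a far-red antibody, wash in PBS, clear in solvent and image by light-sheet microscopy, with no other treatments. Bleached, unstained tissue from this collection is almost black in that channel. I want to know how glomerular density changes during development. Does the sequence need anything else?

Your sequence is fine as it stands. The ordering problem in thick archival human blocks arises when pigment has to be quenched with copper sulfate. Used after immunolabeling in tissue headed for solvent clearing, copper suppresses the specific signal. People with pigmented blocks should therefore apply it before the antibodies, and check the order on spares because labs have had mixed results.

Your tissue is already dark in the channel you need, and your protocol contains no copper bath. The bound label meets neither copper ions nor the acidic buffer they come in, so it makes no difference which of those causes the loss. You also have no background that would justify adding the step.

Dewax, rehydrate and bleach as planned, then carry out your usual retrieval, permeabilization, blocking and podocyte labeling. Wash in PBS, dehydrate, delipidate and clear. Image the pieces in the far-red channel, count the glomeruli, divide by the tissue volume imaged, and plot one density per donor against gestational age.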